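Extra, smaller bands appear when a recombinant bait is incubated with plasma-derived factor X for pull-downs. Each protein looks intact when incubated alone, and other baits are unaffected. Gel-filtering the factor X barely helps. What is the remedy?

Most likely, trace factor Xa in your factor X is cutting a susceptible site in this bait. Plasma preparations can carry active Xa even when they look clean on a gel, and the two are too similar in size for gel filtration to separate well.

1. Treat the factor X with 125 µM EGR chloromethyl ketone (GGACK) for 30 minutes on ice, then desalt or dialyse at 4 °C to remove free inhibitor. This irreversibly blocks Xa while largely sparing the zymogen. Use the treated stock for every bait you compare, and keep the pull-down to an hour at 4 °C.

2. Check your construct for a factor Xa cleavage site, as found in pGEX-3X, pGEX-5X and some pMAL vectors. If present, change the linker.

3. If cleavage persists, suspect contaminating thrombin, especially with a thrombin-cleavable tag, and add 1 to 10 µM PPACK.

4. The bait could also be activating factor X, making fresh Xa after pretreatment. In that case, keep inhibitor present throughout.

To distinguish these, run the mixture untreated, with 10 µM rivaroxaban and with hirudin, then blot for the tag and factor X. Rescue by rivaroxaban implicates Xa, rescue by hirudin implicates thrombin, and a smaller factor X heavy chain on a reducing gel suggests activation.

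If neither helps, try 1 mM AEBSF plus an EDTA-free inhibitor cocktail, which preserves calcium-dependent binding, or change factor X supplier.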